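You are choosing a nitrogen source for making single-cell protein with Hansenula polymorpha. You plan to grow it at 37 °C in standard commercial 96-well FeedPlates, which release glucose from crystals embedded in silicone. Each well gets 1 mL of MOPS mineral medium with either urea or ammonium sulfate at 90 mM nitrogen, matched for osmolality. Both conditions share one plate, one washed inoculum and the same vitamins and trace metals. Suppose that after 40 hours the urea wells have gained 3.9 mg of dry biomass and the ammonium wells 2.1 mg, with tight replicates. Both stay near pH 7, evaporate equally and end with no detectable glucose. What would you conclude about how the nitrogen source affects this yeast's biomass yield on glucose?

The urea wells gained about 1.9 times as much biomass, and both conditions ended without detectable glucose. That suggests the cells consumed whatever they were given. To turn the gain into a yield, though, you need to know how much that was, and in a FeedPlate the silicone decides.

Several ordinary explanations look weak. Ammonium uptake acidifies the medium, but your pH held. Evaporation, inoculum and supplements were shared. Each well contains about 1.26 mg of nitrogen, enough for well over 10 mg of biomass, so neither should have run short. Urea's carbon leaves as carbon dioxide and cannot supply an extra 1.8 mg of cells.

That leaves the assumption that identical wells deliver identical glucose. Release depends on water entering the silicone, dissolving crystals and opening paths outward. Matching osmolality sensibly controls the driving force, but a nominal release rate only carries over to media that leave the matrix behaving the same way. You have replaced a salt with a small neutral molecule, changing ionic strength and the exposure to free ammonia, which can enter silicone. I can't establish the size or direction of any effect from that, but equal osmolality doesn't guarantee equal feeding.

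Zero residual glucose would look the same under either feed rate, as would tight replicates. If both received 8 mg, the yields would be 0.49 and 0.26 g/g. The ammonium value would be surprisingly poor for a largely respiratory yeast growing under glucose limitation, and both nitrogen sources are ultimately assimilated as ammonium. Transport costs seem unlikely to explain such a gap.

I would conclude that urea produced more biomass in this plate, with no yield advantage yet demonstrated. I'm sure of that limitation, and moderately confident that unequal release explains much of the difference. Before choosing, incubate cell-free wells of both media on one plate under the same conditions for 40 hours, assay the released glucose, and use each medium's own value to estimate its yield.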